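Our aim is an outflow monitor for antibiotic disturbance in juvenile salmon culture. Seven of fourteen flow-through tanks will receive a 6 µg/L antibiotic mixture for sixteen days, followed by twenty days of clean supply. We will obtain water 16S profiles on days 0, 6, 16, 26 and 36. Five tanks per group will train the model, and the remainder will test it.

Each date must earn its positive label, since dosing records alone would probably put control-like water in that class. We expect day 16 to qualify, day 6 to be uncertain, and days 26 and 36 to show no detectable disturbance, even if the salmon's skin remains affected. These expectations are tentative. In the ten training tanks, we will test equal-depth Bray–Curtis dissimilarities against same-day controls by PERMANOVA. Only dates with separation beyond control-to-control and baseline distances will supply positives. Unclear dates will be excluded from training, and exposure history will be stored separately.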